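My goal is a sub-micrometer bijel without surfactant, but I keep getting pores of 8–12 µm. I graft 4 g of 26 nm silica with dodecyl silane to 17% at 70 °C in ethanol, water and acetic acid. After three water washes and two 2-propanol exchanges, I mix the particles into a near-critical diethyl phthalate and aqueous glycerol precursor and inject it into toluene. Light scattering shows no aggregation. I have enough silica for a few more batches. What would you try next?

I would keep 17% and add one step between the water and the alcohol. After the third wash, your dispersion is probably still around pH 3. Stir in 0.1 M NaOH dropwise until the reading settles at 7, taking care because silica dissolves beyond pH 10. Only then do your two 2-propanol exchanges, concentrating to 30–40 wt%, and cast as usual.

The extra ionization survives the solvent change and should shrink the pores by about a factor of ten. It is tempting to leave the particles weakly charged so that they adsorb quickly, but that reasoning points the wrong way here. Adding silane is also a poor bet, since coverage around 20% tends to give coarse structures even at neutral pH.

Repeat your light scattering and look for a small negative shift in electrophoretic mobility. Do not be discouraged by a nearly unchanged contact angle. Judge success from confocal sections that include the fiber center.

Spend the remaining silica on a grid of 13% and 17% at pH 7 and 8. Nobody has established why ionization helps, so do not presume that higher pH is always better.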